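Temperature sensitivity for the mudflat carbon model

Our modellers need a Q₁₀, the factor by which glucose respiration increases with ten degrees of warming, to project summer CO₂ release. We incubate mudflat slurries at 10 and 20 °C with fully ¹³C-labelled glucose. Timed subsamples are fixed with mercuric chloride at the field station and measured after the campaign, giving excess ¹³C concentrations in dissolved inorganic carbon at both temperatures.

Validate the vials first, because mercury may not stop respiration, and CO₂ formed during storage can skew either rate.

1. Freeze an unpoisoned partner aliquot immediately at every time point, including zero, to record the glucose left.
2. Measure its labelled glucose. Six times the loss since zero is the most excess ¹³C the incubation could have produced.
3. Remove and report vials exceeding this by more than combined measurement error, since consumption cannot explain them. Smaller failures may go undetected.
4. Fit rates from the remaining vials, then divide the warm rate by the cold to obtain Q₁₀.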